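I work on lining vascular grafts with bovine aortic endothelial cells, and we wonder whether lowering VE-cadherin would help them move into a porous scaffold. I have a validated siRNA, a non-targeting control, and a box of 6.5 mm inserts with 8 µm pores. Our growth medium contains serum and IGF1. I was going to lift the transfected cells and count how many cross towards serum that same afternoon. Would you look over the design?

I would add an overnight stage on the membrane. Lifting the cells pulls apart their VE-cadherin junctions, so that afternoon your control would be missing much the same restraint as your knockdown. Similar counts could lead you to abandon a sound idea. Both groups need close neighbours and time to connect before anything attracts them downwards.

Begin with a small pilot, because this design rests on melanoma work and endothelial cells can tolerate serum withdrawal poorly. Try a few densities and waiting periods, check survival, and stain controls for VE-cadherin. You need living cells outlined by junctional staining at the intended start. If you cannot get that, a negative assay will not answer your question.

For the experiment itself, wash the detached cells and take them up in basal medium without serum, insulin or IGF1. Leave out your usual supplement, as IGF1 can interfere with junction formation.

Next, work out the load as area times density. Your membranes are about 0.33 cm², so a starting density of 120,000 cells/cm² calls for around 40,000 cells. Add them in 100–200 µL, put 600 µL of the same basal medium beneath, and wait 12 hours, or the period your pilot supports. That wait also provides the starvation.

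Then set each insert into a fresh well of 10% serum, keeping the top serum-free and the layer intact. Fix an extra insert from each group now to learn how many cells have already passed through. Allow the others about 6 hours if the cells are quick, or 10–24 if not. Fix, count the lower faces, and report siRNA over non-targeting counts for each transfection.

Finally, repeat both groups at low and high density, with and without the wait on the membrane, starving the unsettled cells equally long in their dishes. If junctions are responsible, thin or newly plated controls should largely catch up with the knockdown.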